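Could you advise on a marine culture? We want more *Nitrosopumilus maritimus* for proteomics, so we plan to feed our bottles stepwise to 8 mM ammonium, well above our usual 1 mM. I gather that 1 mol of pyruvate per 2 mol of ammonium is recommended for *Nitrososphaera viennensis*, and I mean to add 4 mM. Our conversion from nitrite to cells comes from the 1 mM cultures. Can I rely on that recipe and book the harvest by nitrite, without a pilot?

No. That ratio is workable for *N. viennensis* in routine batch and continuous culture, but it has not been shown to keep fed-batch cultures growing, even in that species. Fed-batch *N. viennensis* on high ammonium and little pyruvate stops gaining cells while still making nitrite. That is reason to check your organism before trusting a conversion at eight times its calibrated range.

1. Run a small replicated pilot with your intended feeding schedule, using 4 mM total pyruvate as the first thing to try.
2. Measure nitrite and cells at every feed and at the end. Use direct counts, or DNA calibrated against 16S qPCR for your own strain.
3. Plot cells against nitrite and look for flattening.
4. If it flattens, split the culture into replicate tubes containing ammonium: untreated, extra pyruvate, and trace elements plus iron. Follow both measurements for several days and adopt whatever restores growth. If untreated tubes grow, examine the bottle conditions. If none grow, try both additions, then fresh medium.

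Book the harvest volume from the pilot's measured cell density.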